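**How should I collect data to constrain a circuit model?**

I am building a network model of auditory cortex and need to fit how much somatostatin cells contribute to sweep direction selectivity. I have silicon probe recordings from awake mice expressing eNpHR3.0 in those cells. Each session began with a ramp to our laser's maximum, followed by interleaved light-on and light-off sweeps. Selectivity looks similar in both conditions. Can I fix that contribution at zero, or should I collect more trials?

**Best answer**

Leave that parameter unresolved for now. Strong interneuron silencing can abolish sound responses and leave cortex irreversibly bursty. If your opening ramp disrupted the recurrent activity that somatostatin cells normally restrain, both trial types sampled an altered circuit. More trials would only help you fit that circuit more precisely.

This risk is unquantified, labs report different outcomes with bright light, and brightness alone does not measure silencing. Check your own light-off firing rates, burstiness, and evoked responses before the ramp, after it, and at the session's end.

If they shifted persistently, or you have no earlier baseline, collect new data, preferably in unexposed mice:

1. Record spontaneous activity and reference responses before any illumination.
2. Give brief pulses in silence, starting dim, and stop at the first clear firing increase. Aim for 25–100%, calculated as 100 × (on − off)/off.
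3. Keep that intensity for the interleaved sweeps, and repeat the light-off checks.

Fit the stable sessions, modeling the manipulation as partial suppression. Even there, a null would not establish a zero contribution.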